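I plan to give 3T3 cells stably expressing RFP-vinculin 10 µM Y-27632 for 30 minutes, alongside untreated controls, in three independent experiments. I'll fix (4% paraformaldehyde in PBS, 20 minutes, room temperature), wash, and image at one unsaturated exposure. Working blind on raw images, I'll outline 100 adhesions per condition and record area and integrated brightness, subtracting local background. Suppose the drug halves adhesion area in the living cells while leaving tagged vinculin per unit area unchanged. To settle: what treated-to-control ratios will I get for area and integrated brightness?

Let's start with the living cells. Integrated brightness is area times tagged vinculin per unit area, so a control adhesion of roughly 2 µm² that shrinks to 1 µm² at constant density gives half the light. Now we ask whether anything between the dish and the measurement treats those two adhesions differently.

Fixation could dim RFP or let adhesions change before they set. Suppose we lose roughly 20% of the fluorescence. We then have 0.5 × 0.8 over 1 × 0.8, which is still 0.5. To move that to 0.4 or 0.6, the treated adhesions would need to retain about 20% less or more signal than the controls, which is unlikely with the same tag at the same density. Nor does the fixative run out, since 4% is about 1.3 M, far above the reactive groups in a monolayer. It enters within seconds and should halt contraction within roughly a minute, whereas adhesions need several minutes or more to regrow after drug removal. Vinculin exchanges faster, over tens of seconds, but any loss during fixation should be broadly similar in both groups. We simply go straight from medium to fixative.

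Next we consider optical blur, roughly 0.25 µm with a good objective. If our outlines add that much to each dimension, a 3 × 0.7 µm adhesion reads about 3.1 µm², and one of the same shape with half the area reads about 1.8 µm². That gives 0.57, a modest shift, and a tighter outline gives less. Blur spreads light without destroying it, so integrated brightness is affected even less. Adhesions this size remain easy to see, and local subtraction removes any extra cytoplasmic glow from released vinculin.

We should therefore get treated-to-control ratios of about 0.5 for both area and integrated brightness, with area perhaps slightly higher and brightness per unit area close to unchanged.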